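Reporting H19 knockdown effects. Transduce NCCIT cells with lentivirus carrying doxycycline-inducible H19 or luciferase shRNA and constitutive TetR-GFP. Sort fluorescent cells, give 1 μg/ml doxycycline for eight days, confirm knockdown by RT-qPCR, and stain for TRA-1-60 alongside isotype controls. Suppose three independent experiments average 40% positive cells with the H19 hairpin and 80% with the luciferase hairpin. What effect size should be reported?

Report that H19 knockdown lowered the TRA-1-60-positive fraction by 40 percentage points, from 80% to 40%, compared with the luciferase hairpin after eight days of induction. This is a 50% relative reduction, or a ratio of 0.5.

The luciferase cells are the right baseline because they have been through the same procedure. One might wonder whether lentiviral transduction or carrying the vector pushes NCCIT cells away from pluripotency before the hairpin is induced. To account for the gap, though, that effect would have to be much stronger in the H19 group. Both groups carry the same backbone, express TetR-GFP, pass through the sorter and receive the same doxycycline treatment, so any cost of those steps is already included in the control value. With 80% of control cells still positive, the procedure has also left the marker largely intact and plenty of room to detect a fall. No correction to the effect size is needed.

Give both the absolute and relative changes, since the phrase "a 40% reduction" is ambiguous. Calculate the difference between hairpins within each experiment, then report the mean of those three differences with its 95% confidence interval. The sample size is three experiments, however many cells were counted, and the interval must come from the individual results because the two averages do not supply it. Show the three pairs of values, with positivity gated against the isotype controls, alongside the degree of knockdown measured by RT-qPCR.

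A suitable results sentence would be: "After eight days of doxycycline, a mean of 40% of cells expressing H19 shRNA were TRA-1-60-positive, compared with 80% of luciferase shRNA controls, a decrease of 40 percentage points (50% relative reduction; three independent experiments)."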